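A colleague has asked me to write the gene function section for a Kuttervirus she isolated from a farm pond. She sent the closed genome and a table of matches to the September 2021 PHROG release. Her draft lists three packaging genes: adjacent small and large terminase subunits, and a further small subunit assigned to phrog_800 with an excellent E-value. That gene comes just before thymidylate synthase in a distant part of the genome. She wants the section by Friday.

Two small terminase subunits are one more than I expect, and the extra one sits beside a nucleotide metabolism gene. Its E-value cannot reassure me, because that measures resemblance to phrog_800 and says nothing about whether the family was named correctly.

I will first confirm membership by building HHblits profiles against UniRef30 and comparing them with PHROG, requiring a probability of at least 80% and an E-value of at most 1e-4. Then I will scan the whole table for other duplicates of normally single roles. For packaging, I favor the small subunit next to the large one.

Next I will compare every profile with pdb70. This matters most, since searching only the unknown proteins would skip the very gene that worries me. I will consider hits with probability above 80% and E-value below 1e-3, and inspect coverage, because one small shared domain cannot justify a whole function. In Kuttervirus, phrog_800 is known to match deoxynucleoside kinase structures, so I will see whether her protein does too.

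After that I will read the neighbors. If deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase genes accompany thymidylate synthase, a kinase fits the pathway well. Distance from the terminase pair would not be enough alone, since phage genomes are mosaic.

If structure and context agree, I will write "putative deoxynucleoside kinase" despite the family score, recording the original label, release and evidence. That moves the gene from late DNA packaging to the supply of DNA building blocks. If they conflict or reveal nothing, I will call its function uncertain.

Finally, I will confirm that relatives share this arrangement and that the adjacent pair still covers packaging. Relatives carrying the same database label add no independent support. I will tell her that activity, substrate and timing remain inferred without an assay, and I will check whether a later release has changed the name.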